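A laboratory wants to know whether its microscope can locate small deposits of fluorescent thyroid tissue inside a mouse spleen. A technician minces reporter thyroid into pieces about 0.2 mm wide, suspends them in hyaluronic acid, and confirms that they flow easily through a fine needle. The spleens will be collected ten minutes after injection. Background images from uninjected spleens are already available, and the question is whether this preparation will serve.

Collection at ten minutes means that these fragments never have to engraft. Fine mincing matters when thyroid must survive for weeks in the spleen, where tiny pieces tend to disappear, probably through cutting injury. Such work favors pieces near 0.7 mm, although laboratories report mixed results and size should be checked locally. Here the tissue need only remain fluorescent, and small deposits are the intended target. Inject the mince as prepared, section the spleens, and compare them with the background images at identical microscope settings.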